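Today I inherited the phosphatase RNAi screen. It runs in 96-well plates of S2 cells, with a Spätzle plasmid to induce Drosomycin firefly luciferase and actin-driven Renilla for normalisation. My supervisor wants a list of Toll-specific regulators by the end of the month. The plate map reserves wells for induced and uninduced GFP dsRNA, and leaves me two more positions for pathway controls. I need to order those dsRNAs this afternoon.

MyD88 gets the first position, because silencing it should block induction. Relish is tempting as the control that changes nothing, but this reporter needs both Relish and Dorsal to respond to Spätzle in S2 cells. I could end up discarding good plates. Kenny, further upstream in Imd, should be dispensable, so it gets the second position once I show that its dsRNA suppresses Attacin A induction by heat-killed E. coli. Experience elsewhere is inconsistent, so I will order all four and check their effects on a pilot plate.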